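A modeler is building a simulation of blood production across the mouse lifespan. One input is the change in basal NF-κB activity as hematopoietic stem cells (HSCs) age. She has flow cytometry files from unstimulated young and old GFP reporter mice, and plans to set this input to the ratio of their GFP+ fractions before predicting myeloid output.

Start with how a cell gets counted. Let f be the positive fraction, a the rate of detectable activation, g the rate of GFP loss, and e the excess rate at which activated cells leave the HSC gate. When positives are rare,

df/dt ≈ a − (g + e)f,

so at steady state, f ≈ a/(g + e).

Doubling a while tripling the denominator therefore lowers f by a third. Moreover, chronic activity below the detection limit never enters a. Her ratio can fall while signaling rises.

The input must consequently rest on independent measurements in fresh cells: phospho-p65 in lineage-negative, Sca-1+, c-Kit+ cells, with Il6 mRNA and surface IL-6R and TLR4 in HSCs.

The equation also dictates the controls. Silencing would reduce a, so she should compare eight-hour induction by LPS plus Pam3CSK4 across ages. Differentiation would increase e, so she should compare the replating deficit, 1 − (GFP+ secondary colonies / GFP− secondary colonies). Preserved induction and a larger old deficit support exit.

This model is illustrative, with evidence from a single reporter line. Establishing e requires fate tracing.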